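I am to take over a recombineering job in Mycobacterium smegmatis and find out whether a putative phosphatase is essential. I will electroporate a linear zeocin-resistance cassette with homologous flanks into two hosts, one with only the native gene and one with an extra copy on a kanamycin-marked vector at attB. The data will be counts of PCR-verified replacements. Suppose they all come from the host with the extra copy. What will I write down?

I could write that my cassette can replace the locus. I couldn't write "essential", because failing to recover a mutant doesn't show that it cannot grow. In this species, a pdtaS deletion recovered only with a second copy survives losing that copy. Using linear DNA leaves the same gap in the argument.

So I need to take the extra copy away afterwards. I'll build two hygromycin-marked attB vectors, one empty and one carrying the phosphatase gene. The latter will tell me whether swapping works at all.

Once I've confirmed the native deletion, I'll transform that strain with equal amounts of each, separately. The plates get hygromycin alone, since kanamycin would select for keeping the old vector, and I'll leave them long enough for slow growers. I'll patch for kanamycin sensitivity, check by PCR and Southern blot that candidate nulls lack any intact copy, and count verified swaps per microgram.

Very rare nulls go for sequencing to look for suppressors, and if both vectors fail, I troubleshoot. If only the gene-carrying vector swaps in, I'll report support for essentiality. If yields are similar, I'll write "dispensable on this medium" and freeze the null.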